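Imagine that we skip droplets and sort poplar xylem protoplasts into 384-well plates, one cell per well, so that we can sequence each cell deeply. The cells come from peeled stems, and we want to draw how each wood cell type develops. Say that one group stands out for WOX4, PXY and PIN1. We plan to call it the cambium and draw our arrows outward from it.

Now, deeper sequencing measures those three genes better, but it doesn't tell you where a cell sat in the stem. In poplar wood, the group they pick out may be ray parenchyma. Give it to the software as the root, and you may get ray development in reverse. Labs disagree here and the evidence is slim, so ask your own cells.

Compare that group with the rest for photosynthesis genes, meristem-initiation genes and ANT, a marker of initials. Is only photosynthesis raised? Call it putative ray and start elsewhere. Are meristem genes raised and photosynthesis low? It remains a possible origin, with or without ANT. Neither pattern? Split the group further, and draw no arrows until you have references containing cambium.

For naming the groups, the first thing to try is laser-dissecting rays, vessels and fibers and sequencing them. Correlate every well with each whole transcriptome, and accept a name where shared upregulated genes point the same way. Then look for two starting points, one ray and one axial, where meristem-initiation genes are strongest.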